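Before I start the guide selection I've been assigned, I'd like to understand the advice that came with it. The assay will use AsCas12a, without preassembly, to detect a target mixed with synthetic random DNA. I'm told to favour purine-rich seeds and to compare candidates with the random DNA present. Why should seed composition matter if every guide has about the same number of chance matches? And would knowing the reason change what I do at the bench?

Random DNA slows some AsCas12a guides severalfold more than others, generally affecting purine-rich seeds least, and the leader in buffer can fall behind in background. Why guides differ is unsettled.

I can say which DNA inhibits. A decoy does so when it carries both a protospacer adjacent motif and a seed match, while neither alone has an appreciable effect. But guides differ even when such sites should be equally frequent, so counting them won't answer my question. Seed composition may change how long the enzyme lingers at partial matches, or how quickly it engages the real target. Alternatively, background may interfere with guide loading, in which case preassembly could shrink the advantage of a good seed.

Ranking guides in background under my own assembly conditions works whichever explanation is right, so my bench plan stays the same.

1. I'll shortlist guides whose first eight spacer bases are purine-rich and low in GC, avoiding pyrimidine-rich seeds, especially uracil-rich ones, and strong spacer structure. Low GC seems to help and uracil to hurt, though the features are correlated and the evidence on uracil is thin.
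2. I'll mix 15 µl reactions in 1× NEBuffer 3.1 with 60 nM enzyme, 150 nM guide, 6.7 nM double-stranded target and 200 nM single-stranded DNA fluorophore-quencher reporter, adding guide and target last.
3. I'll run triplicates with and without 200 nM random 200 bp DNA, alongside no-target controls. Every candidate needs this, since even a purine-rich seed can be slowed threefold.
4. I'll collect a reading every minute for 16 hours at 37°C, subtract the controls and mark the half-time, when each trace first exceeds half its maximum.
5. I'll divide the background half-time by the clean one to describe each guide's slowdown.

Then I'll order the candidates by half-time in background and hand over the fastest.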